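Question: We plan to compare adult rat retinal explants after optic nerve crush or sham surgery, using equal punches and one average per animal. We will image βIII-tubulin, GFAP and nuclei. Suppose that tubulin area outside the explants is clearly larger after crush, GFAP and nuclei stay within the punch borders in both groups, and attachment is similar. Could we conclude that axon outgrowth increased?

Best answer: Treating sister explants as independent would be the usual objection, but you average by animal.

You are equating a marker with a cell type after injury, which fails if other cells carrying it enter the measured region. Following ischemia, Müller cells and astrocytes emigrate in greater numbers, and some are βIII-tubulin-positive. They enlarge the area without adding axons, so one must count GFAP-negative axons crossing a set line.

That requires glia outside the explant. In your supposed result, neither GFAP-positive processes nor nuclei are out there in either group, and area is a usable measure under those conditions. So yes, compare the areas as planned and report greater axon outgrowth in culture.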